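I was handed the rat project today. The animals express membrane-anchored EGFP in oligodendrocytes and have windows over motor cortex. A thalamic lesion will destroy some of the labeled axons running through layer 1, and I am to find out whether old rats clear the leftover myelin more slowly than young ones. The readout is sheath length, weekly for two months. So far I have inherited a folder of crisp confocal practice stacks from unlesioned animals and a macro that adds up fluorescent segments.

What will that macro be adding up by week three? Once its axon is gone, a sheath can turn into bright lumps with very faint membrane between them. Confocal may miss that membrane, so I would probably score myelin as cleared while it is still there. The practice stacks cannot reassure me, since none of those sheaths has thinned. If thinning differs with age, I could even mistake it for a difference in clearance.

So I need two-photon imaging at 920 nm from the first baseline onward. I will lesion a pilot animal and choose power, averaging, and threshold to reveal its dimmest connections.

Then I will pick sheaths lying flat under the pia, overlay their baseline traces, and follow lumps and connections as one object. Anything resembling a break gets checked slice by slice with the contrast up. I will remove only lost ends and blank stretches beyond roughly 1.5 µm, then calculate 100 × current length / baseline length.

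The support for this is only qualitative, and two-photon could miss membrane too. I should compare both modes in one session, on degenerating and healthy sheaths.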